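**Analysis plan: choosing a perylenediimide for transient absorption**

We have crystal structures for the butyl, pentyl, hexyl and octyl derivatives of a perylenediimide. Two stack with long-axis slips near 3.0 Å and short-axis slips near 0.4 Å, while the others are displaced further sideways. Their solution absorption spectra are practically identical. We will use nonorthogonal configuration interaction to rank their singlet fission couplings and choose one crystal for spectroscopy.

We will first inspect each intact dimer for side-chain atoms close to the partner's π core, which are likeliest in the two stacks with little sideways slip. Such contacts can raise or lower the coupling by up to about twofold while barely moving excitation energies, so matching spectra cannot justify removing the chains.

Wherever contacts occur, we will retain the chain through the contacting atoms, keeping at least ethyl in its crystal orientation. Hydrogen and methyl both lose these contacts, so their agreement will not count as convergence. Dimers without contacts may take hydrogen caps for approximate couplings. All models will preserve the crystal slips and spacing.

We will mix both charge-transfer configurations into the singlet and triplet-pair states separately, then evaluate the coupling for both exciton combinations.

Because ethyl has had little testing against longer chains, each packing with contacts will also be computed with its full substituent at one affordable level. If the couplings disagree, we will lengthen the cap. Crystals will be ranked only where their difference clearly exceeds the remaining truncation error.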